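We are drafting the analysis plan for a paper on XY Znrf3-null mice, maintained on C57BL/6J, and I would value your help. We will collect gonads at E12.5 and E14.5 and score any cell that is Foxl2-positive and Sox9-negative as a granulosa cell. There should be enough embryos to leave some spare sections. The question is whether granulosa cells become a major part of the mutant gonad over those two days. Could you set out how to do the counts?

Your scoring rule may admit a second population. At both ages, this mutant has a large excess of supporting-like cells (SLCs), which express Pax8 and make more Foxl2 than they do in wild-type testes. Requiring the absence of Sox9 might remove some, but how many is unknown. You could therefore credit granulosa differentiation with what is partly SLC expansion. Use the spare sections to see how much this matters.

1. Gather C57BL/6J XX and XY controls at each age. Stage matters because even normal testes of this strain contain cells co-expressing testis and ovary genes at E12.5, and these become negligible by E14.5.
2. Hybridise sections from a few mutants and controls per age with RNAscope probes for Foxl2, Pax8 and Sox9. Process negative-control sections with them.
3. Establish that you can distinguish weak Pax8 from that background. Take the most care here, because the SLCs with the most Foxl2 express the least Pax8, in normal ovaries as well as in your mutants. Scoring only bright cells would give false reassurance.
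4. Apply your Foxl2-positive, Sox9-negative rule with the Pax8 channel hidden. Then reveal it, and count the selected cells with any signal above background.
5. Work out the granulosa share of the gonad at each age, once including those cells and once leaving them out. Treat them as ambiguous, since Pax8 is not exclusive to SLCs and the dimmest SLCs may go unseen. For the same reason, call all stained counts marker-defined in the paper.
6. If your answer holds both ways, keep your planned count. If it changes, first try co-staining all the samples and reporting Foxl2-positive cells with and without Pax8 separately. Should the headline claim still depend on which type those cells are, estimate the proportions by sequencing single cells from individual gonads and clustering them with matched controls.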